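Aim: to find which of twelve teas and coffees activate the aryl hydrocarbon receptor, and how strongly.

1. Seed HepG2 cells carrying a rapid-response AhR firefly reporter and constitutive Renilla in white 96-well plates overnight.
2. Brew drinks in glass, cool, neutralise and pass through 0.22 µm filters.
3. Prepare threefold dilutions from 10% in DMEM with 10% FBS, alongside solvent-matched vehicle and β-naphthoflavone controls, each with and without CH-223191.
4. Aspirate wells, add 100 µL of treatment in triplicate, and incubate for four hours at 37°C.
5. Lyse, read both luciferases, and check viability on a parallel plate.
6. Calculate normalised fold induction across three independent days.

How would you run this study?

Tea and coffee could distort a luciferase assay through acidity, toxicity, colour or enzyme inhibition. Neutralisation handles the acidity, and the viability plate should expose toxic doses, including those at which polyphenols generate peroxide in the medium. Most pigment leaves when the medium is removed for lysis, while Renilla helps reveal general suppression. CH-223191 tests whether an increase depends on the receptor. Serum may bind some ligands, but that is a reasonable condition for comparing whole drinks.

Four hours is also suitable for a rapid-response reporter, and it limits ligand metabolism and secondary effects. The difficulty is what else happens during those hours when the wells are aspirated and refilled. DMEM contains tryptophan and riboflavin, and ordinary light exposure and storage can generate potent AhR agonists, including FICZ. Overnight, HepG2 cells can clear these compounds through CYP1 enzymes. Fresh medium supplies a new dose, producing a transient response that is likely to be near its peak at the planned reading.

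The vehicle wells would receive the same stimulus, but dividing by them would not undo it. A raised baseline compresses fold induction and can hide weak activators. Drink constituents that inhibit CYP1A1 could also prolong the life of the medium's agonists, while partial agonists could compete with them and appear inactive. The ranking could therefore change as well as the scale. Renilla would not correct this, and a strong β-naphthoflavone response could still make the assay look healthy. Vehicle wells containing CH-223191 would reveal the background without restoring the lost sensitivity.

Which fluid, then, would give a dependably quiet baseline? Dosing into the overnight medium might help, but its remaining activity would depend on how much agonist it began with and how much the cells had cleared, and both could vary between days. Shielding the bottle would not remove agonists already formed. For only four hours, however, the cells should manage in a simple salt solution, which contains no tryptophan at all.

The study should run with the exposure moved into warm PBS. Rinse the wells gently, add 100 µL of drink dilution or solvent-matched control in PBS, and confirm that the cells are still attached before lysis. The planned vehicle wells should now barely respond to CH-223191. Because protein binding can change how much of each ligand reaches the cells, also repeat the leading drinks in pure adult human serum, and report each ranking as specific to its fluid.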